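When you test a hormone derivative by spraying it on a hormone-deficient mutant, even the known active hormone can fail to rescue. This happens in Arabidopsis aos plants, which lack jasmonates and are male-sterile. Sprayed methyl jasmonate (MeJA) reliably restores their fertility and free jasmonic acid (JA) works poorly, while the active hormone, the isoleucine conjugate JA-Ile, gives essentially no siliques (seed pods). A spray test with MeJA as its only positive control can therefore make an active conjugate look inactive. One possible reason is that polar, nonvolatile conjugates do not reach the anthers inside closed buds while they are responsive, although low potency of homemade JA-Ile is not ruled out.

1. Use JA-Ile as the positive control for a candidate conjugate, with the same route, vehicle, dose and schedule. MeJA shows only that the plants can be rescued. Matched JA-Ile costs one extra treatment and tells you whether the assay can detect an active conjugate.

2. Check your setup by comparing silique formation on aos plants given JA-Ile with that on aos plants given MeJA, housed separately because MeJA is volatile. Daily spraying for two weeks with 440 µM MeJA in 0.1% Tween-20 works in aos. If only MeJA rescues, a candidate's failure in that setup is uninterpretable.

3. Do not accept whole-flower chemistry in place of this control. Conjugate-sprayed flowers contain the compound and its metabolites while the plants stay essentially sterile. An extract cannot show which cells the compound reached, or when. Spraying aos with the glutamine conjugate JA-Gln even gives a roughly wild-type JA-Ile signal in flowers, but no siliques.

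4. If JA-Ile fails, do not count on dipping or a higher dose. Sprays at 500 µM essentially fail in aos, and both spraying and dipping at 1 mM fail in aos gh3.10 jar1, a mutant that also makes no detectable JA-Ile from supplied JA and is only weakly rescued by MeJA. A way to make JA-Ile rescue isn't established. As a starting point, try JA-Ile of verified potency by another route, such as application inside buds, on a few plants.

This problem is known for fertility rescue in these two genotypes with homemade conjugates. Whether it extends to highly purified JA-Ile or other formulations isn't established, and applied JA-Ile can trigger responses other than fertility. Spraying MeJA remains fine when you simply need seed from aos. When testing a conjugate, include identically delivered JA-Ile from the start, and report a negative result as inconclusive unless that control reproducibly rescues.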